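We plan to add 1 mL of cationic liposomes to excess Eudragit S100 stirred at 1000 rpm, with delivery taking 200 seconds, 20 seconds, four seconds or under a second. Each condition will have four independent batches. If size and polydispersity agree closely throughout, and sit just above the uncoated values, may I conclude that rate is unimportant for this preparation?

A chance match between single batches would be the usual objection, but your replication covers that. A flat result can also mislead when particles reverse charge during a feed. Early vesicles turn negative and probably stick to later positive ones, so a set of slow additions can agree because all aggregate alike.

That explanation requires every addition to be slow. Yours extend to four seconds and to what is effectively a single injection, with vigorous stirring, which is where a benefit of speed should appear. If those bring no improvement either, the ordinary reading holds. Report that rate has no appreciable effect for this formulation at this scale, and use whichever delivery time is most convenient.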